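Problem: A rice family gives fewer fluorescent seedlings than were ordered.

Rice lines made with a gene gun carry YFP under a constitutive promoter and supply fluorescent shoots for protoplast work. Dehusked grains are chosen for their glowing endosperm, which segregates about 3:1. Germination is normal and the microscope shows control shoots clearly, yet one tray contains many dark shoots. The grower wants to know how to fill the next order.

The grains were chosen by endosperm, whereas the order is for expressing shoots. Bombarded inserts can be active in one tissue and silent in the other, and neither a constitutive promoter nor 3:1 segregation excludes this. In wheat, expect a shortfall of around a tenth overall and total failure in occasional events. The rate in rice needs its own check.

Diagnosis: For every event, score the endosperm of numbered bright and dark grains, germinate their embryo halves, and record each shoot beside its grain. Run transgene PCR on dark shoots. A positive result points to a silent carrier, while a negative result with a working DNA control indicates that the transgene is absent.

Remedy: Among bright grains, count those giving bright shoots (a) and dark shoots (b). To obtain S expressing shoots, sow S × (a+b)/a bright grains, plus a germination allowance. If a is zero, change events, because extra sowing will not help. Maintain several events, fill orders by shoot fluorescence, and repeat the check in the next generation.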